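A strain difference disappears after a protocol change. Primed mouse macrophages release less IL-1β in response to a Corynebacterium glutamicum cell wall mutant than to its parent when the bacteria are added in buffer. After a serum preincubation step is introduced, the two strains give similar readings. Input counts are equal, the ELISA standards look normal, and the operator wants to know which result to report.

**Possible cause:** Serum opsonization may deliver more mutant into the macrophages, offsetting its weaker activity. The pattern alone cannot establish this, because opsonization can also suppress signaling and uningested bacteria can induce IL-1β.

**Check:** Test both strains under both protocols together. Centrifuge briefly, allow about 30 minutes for entry, and apply antibiotics effective against both for about an hour. Wash, lyse gently, and plate. Percent uptake equals 100 × intracellular colony-forming units / those in the plated inoculum. Confirm by staining in different colors before and after permeabilization. Keep companion wells in antibiotics for paired cytokine and survival measurements.

**Deciding test:** Compare release with and without cytochalasin D in every group, verifying that ingestion stops. Alternatively, vary the inocula and compare strains at equal intracellular counts.

**Action:** Report both results with their loads. Suggest masking only when serum produces excess internal mutant and either blocking lowers release or matching loads restores the deficit. If release persists unchanged through a verified block, look for another explanation, such as altered surface signaling.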